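A rule fitted to one class makes other classes look too much like it. Pure poly(lactic acid) forms disordered crystals at low temperatures, but a plasticiser lets ordered ones grow there. Analysts who keep the pure polymer's rule choose too small a reference heat of melting and overstate crystallinity.

Similarly, software for finding membrane-spanning helices earns its accuracy rating on diverse proteins. Within one family it can do far worse, possibly because a single weakness recurs among similar sequences. In both cases, the number has outrun its calibration.

**Worked case.**

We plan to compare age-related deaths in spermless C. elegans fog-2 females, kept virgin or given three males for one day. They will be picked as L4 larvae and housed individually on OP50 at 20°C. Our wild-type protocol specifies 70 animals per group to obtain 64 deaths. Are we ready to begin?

The margin comes from another class of animal and presumes its low losses. Self-fertile wild type stands where the pure polymer and the benchmark stood, so the forecast may be much too generous. About 30 deaths per group would leave the comparison underpowered.

The actual losses have to be learned from females. More than half of virgins can suffer vulval rupture, dwarfing the roughly 1% that dry on the wall. One day's mating makes rupture rare, but about half can succumb to internal hatching.

Budget for 40–45% retention, or about 145–160 per group, plus replacements for failed matings. Because laboratories' findings conflict, verify that fraction first by following a pilot until death and classifying every loss.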